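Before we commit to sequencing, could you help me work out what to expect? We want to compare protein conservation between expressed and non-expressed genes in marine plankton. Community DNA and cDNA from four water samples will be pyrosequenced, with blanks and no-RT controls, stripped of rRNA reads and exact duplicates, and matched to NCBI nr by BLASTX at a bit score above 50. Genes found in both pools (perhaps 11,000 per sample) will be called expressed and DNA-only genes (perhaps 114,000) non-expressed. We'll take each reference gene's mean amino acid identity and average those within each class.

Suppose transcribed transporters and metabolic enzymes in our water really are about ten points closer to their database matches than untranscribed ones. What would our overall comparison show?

Transporters and metabolic enzymes make up a large share of recognisable plankton genes, so a ten-point difference among them should carry into the overall means unless another effect is comparably large.

Ribosomal proteins are one candidate, being both heavily transcribed and conserved. However, each reference gene counts once, which removes the weight of transcript abundance. Even if roughly 500 to 1,000 of the 11,000 expressed references were ribosomal, and these were 15 points more conserved than the rest, they would add only about 0.7 to 1.4 points. Producing ten points alone would require them to form two-thirds of the class.

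The chemistry could also treat the pools differently. RNA fragmentation and reverse transcription can shorten inserts, and shorter reads need higher identity to clear 50 bits. Reverse transcriptase errors, well below 1% per base, matter much less, while pyrosequencing homopolymer errors truncate alignments in both pools. A marked length mismatch could add a few points, but calculating identity from DNA reads in both classes removes most of this effect.

Sampling and handling also affect class membership. Short-lived messages decay during filtration, and shallow sequencing misses rare ones, so some transcribed genes will be labelled DNA-only. If a fifth of that class were as conserved as the expressed genes, the gap would fall to about eight points. Conversely, detection in both pools favours abundant organisms, which may have closer database relatives and so widen the gap. Neither effect is likely to erase the supposed difference.

The overall comparison should therefore show clearly higher identity in the expressed class, by roughly ten points, give or take a few. Excluding ribosomal proteins should reduce it only slightly. The result is best described as greater similarity to database matches among detectably transcribed genes, because identity reflects database coverage as well as evolutionary constraint.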